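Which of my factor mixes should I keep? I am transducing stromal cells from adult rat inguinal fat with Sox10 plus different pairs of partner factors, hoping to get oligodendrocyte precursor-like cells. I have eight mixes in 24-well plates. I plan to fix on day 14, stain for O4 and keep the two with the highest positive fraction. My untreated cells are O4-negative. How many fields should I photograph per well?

Best answer: Change the marker and the date first. Sox10 alone makes these cells proliferate and express O4 without fully converting, so an incomplete mix could win. Day 14 also comes before the first converted cells, which appear at three to four weeks.

Use myelin-associated glycoprotein (MAG). Although normally a late marker, it appears early here and is absent from the starting cells. MBP, MOG, CNPase and O1 are already detectable before treatment.

Add vector-only and Sox10-only wells. Keep the transgenes on in serum-free medium with EGF, bFGF and PDGF-AA. At about four and six weeks, fix parallel plates in 4% paraformaldehyde for ten minutes, then stain MAG and nuclei. Set the threshold from vector-only wells and count MAG-positive cells with a small soma and branched processes. Rank by 100 × converted cells / intact nuclei, compared with Sox10 alone.

No field count has been validated, and early colonies are sparse, so image whole wells. This guidance rests on one laboratory's work, so check that neither control expresses MAG widely.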